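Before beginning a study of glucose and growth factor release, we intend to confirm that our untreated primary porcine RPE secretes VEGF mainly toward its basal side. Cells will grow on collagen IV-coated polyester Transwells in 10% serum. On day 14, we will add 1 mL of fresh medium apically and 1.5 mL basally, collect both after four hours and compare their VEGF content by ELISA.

The planned collection is appropriate. Caution about short VEGF collections applies to porcine cultures at day 28, when laminin reads approximately flat and poly-D-lysine reads reversed even though bestrophin-1 is basolateral. Our sampling falls on day 14 and uses collagen IV, a combination in which four hours does reveal basal bias. Secretion is also the property we want to confirm, so the standard analysis will be used.

1. We will inspect the inserts before collection and include those with intact, confluent monolayers. Exclusions will be recorded before any VEGF values are seen.

2. Both chambers will receive fresh medium at the same time. After four hours, each will be collected into a separate tube, taking care not to puncture the membrane.

3. Paired samples will be assayed in duplicate on the same ELISA plate, with unused culture medium as a blank. Samples above the standard range will be diluted and measured again.

4. Each concentration will be corrected for dilution and multiplied by its chamber volume. For concentrations in pg/mL, the basal amount in picograms is the basal concentration times 1.5 mL, and the apical amount is the apical concentration times 1 mL. This conversion matters most, because comparing concentrations directly would understate the ratio by a factor of 1.5.

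5. We will divide the basal amount by the apical amount for each insert. Both amounts will also be reported, giving the glucose study a baseline for total release.

6. Ratios will be summarized within each cell isolation, and isolations will be treated as the independent replicates. We will report their geometric mean and its confidence interval.

This question requires no added sectioning or extended collection. If the ratios lie consistently above one, we will record basal secretion as confirmed and begin the glucose study with day-14 cultures on collagen IV.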